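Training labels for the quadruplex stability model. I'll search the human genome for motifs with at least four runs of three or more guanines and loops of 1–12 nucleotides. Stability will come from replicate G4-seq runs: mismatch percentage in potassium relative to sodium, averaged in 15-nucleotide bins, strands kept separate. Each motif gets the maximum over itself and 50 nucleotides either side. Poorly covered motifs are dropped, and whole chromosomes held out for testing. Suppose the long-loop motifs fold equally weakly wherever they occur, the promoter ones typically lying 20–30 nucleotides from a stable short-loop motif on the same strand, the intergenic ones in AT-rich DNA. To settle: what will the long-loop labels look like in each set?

The label belongs to a window, whereas the stability of interest belongs to a motif, so the question is what else falls inside each window. In G4-seq, a quadruplex stabilised by potassium stalls the polymerase, and mismatches rise from around the stall site onwards in the read. A weak long-loop motif on its own should give little excess over sodium.

The main risk is that a neighbour supplies the score. To matter, it must lie on the same strand, contribute signal within the 50-nucleotide flank and stall more strongly than the motif itself. The typical promoter case meets all three conditions. A gap of 20–30 nucleotides leaves 20–30 nucleotides of the window overlapping the stable neighbour, or roughly one to two bins. The signals need not add, because taking the maximum lets one high bin set the label. Read direction and bin boundaries will affect how much is captured, but the window extends both ways, and trailing mismatches can also spill into the weak motif itself. In AT-rich intergenic DNA, there will seldom be a comparable signal to borrow.

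The planned checks leave this bias intact. It reproduces between runs, occurs at good coverage and recurs on every chromosome. A model given flanking sequence could therefore test well by learning that G-rich surroundings mean stability, while a model given only the motif would see conflicting labels for similar sequences.

The promoter long-loop motifs will mostly receive high labels, approaching those of their short-loop neighbours, while the intergenic ones will receive low labels, despite equally weak folding. For intrinsic stability, training should use motifs with no other same-strand quadruplex within about a read length, with clustered motifs excluded or labelled separately. Narrowing the window helps but cannot remove trailing mismatches. Melting a few promoter motifs as isolated oligonucleotides in potassium would confirm the inflation.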